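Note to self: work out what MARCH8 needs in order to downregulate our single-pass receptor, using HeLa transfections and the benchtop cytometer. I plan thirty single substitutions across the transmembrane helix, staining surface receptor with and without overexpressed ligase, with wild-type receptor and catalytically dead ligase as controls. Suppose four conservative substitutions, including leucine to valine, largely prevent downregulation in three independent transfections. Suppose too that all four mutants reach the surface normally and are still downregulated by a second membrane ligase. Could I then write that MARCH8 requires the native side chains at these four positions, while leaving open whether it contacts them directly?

Your controls dispose of several alternative explanations. Normal surface expression argues against gross misfolding or retention, and downregulation by a second ligase shows that the mutants can still be removed from the surface. The dead ligase ties the wild-type response to MARCH8 activity, while three independent transfections make a large chance effect unlikely. You would have good evidence that these four substitutions selectively interfere with downregulation by MARCH8, and leaving direct contact open allows for effects on helix packing or oligomerisation.

The remaining difficulty is that each substitution both removes one side chain and introduces another. Saying that the native side chain is required attributes the result to the removal, yet the replacement could be what causes the trouble. Calling the change conservative does not settle this. Valine is smaller than leucine but is also β-branched, placing bulk close to the backbone, where it can alter how helices pack. MARCH8 might tolerate alanine, methionine or phenylalanine at that position and still reject valine, in which case leucine would not be required at all.

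Neither normal trafficking nor the second ligase separates these possibilities, since a newly introduced obstruction could be specific to MARCH8. Finding four sensitive positions does not separate them either, because each rests on a single replacement. You would need several chemically different replacements at each site to learn how strictly the native residue is needed.

As it stands, "requires the native side chains" runs a real risk of being contradicted by the next substitution. Write instead that "conservative substitutions at four transmembrane positions selectively impair downregulation by MARCH8", and name the substitutions. Your planned experiment would support that without further work.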